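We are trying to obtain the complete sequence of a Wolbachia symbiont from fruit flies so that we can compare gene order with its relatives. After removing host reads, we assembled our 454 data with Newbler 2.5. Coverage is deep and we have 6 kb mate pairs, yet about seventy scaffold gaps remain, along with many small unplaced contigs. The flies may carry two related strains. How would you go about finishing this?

Gaps in deep data often form when the assembler collapses the copies of a mobile element into one contig. That contig can overlap its neighbours by hundreds of bases, and its tip may carry on into the surroundings of a single copy. Everywhere else it fits imperfectly. Butting contigs together therefore duplicates sequence, and insisting on flawless ends throws away correct joins. Steps 2 and 4 below matter most.

1. Take 1,000 bases facing each gap and search both strands of all contigs with BLASTN. Begin with aligned-segment identity above 95% and an E-value below 1e-10, treating both as adjustable.
2. Admit correctly oriented hits reaching into the gap even if the repeat's tip is unaligned. Estimate copy number as contig depth divided by single-copy depth. No maximum tip length is known, so view the alignments and check whether the tip matches another gap's flank.
3. Search again from each new contig until the sides meet, allowing repeats to recur.
4. Align the path and clip the repeat's discordant tips, keeping your unique flanks. Build the consensus afterwards, using each overlap once.
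5. If a gap closes with or without the element, try the insertion first, since target-site duplications can mimic a direct join.
6. Compare the added length with the mate-pair estimate. If it is one repeat short, link two copies with 50 Ns and seek correctly spaced spanning pairs, which show that a tandem exists somewhere. If it is too long, seek clipped reads supporting an empty site in one strain.
7. Retain similar alternative contigs with partial depth as variants. Assigning them to strains needs further data.
8. Remap the pairs, re-examine joins with depth under about five, and polish repeat interiors with uniquely anchored mates.

This cannot recover unsequenced DNA, and long arrays of short repeats will probably still need PCR.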